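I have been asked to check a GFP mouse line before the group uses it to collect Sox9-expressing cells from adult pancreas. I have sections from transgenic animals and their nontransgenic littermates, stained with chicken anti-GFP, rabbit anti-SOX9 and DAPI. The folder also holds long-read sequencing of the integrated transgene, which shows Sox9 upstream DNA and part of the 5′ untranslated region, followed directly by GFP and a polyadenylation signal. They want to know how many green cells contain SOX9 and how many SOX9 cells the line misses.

Counting double-positive cells will answer both questions, provided that the two stains detect different molecules. That fails when a construct keeps some native coding sequence in frame with GFP and the antibody binds the resulting fusion. Green cells then stain whether or not their own gene is active.

Here the integrated DNA has already been read, and it passes straight from untranslated sequence into GFP. The transgene encodes no part of SOX9, so there is no native fragment for the antibody to find. I can go ahead with ordinary co-staining.

First, I will choose fields using DAPI alone, sampling across each pancreas so that I am not drawn to the greenest ducts. I will acquire the channels sequentially in single confocal planes, because projections can place one cell's nucleus over its neighbor's cytoplasm.

Next, I will set the GFP threshold using the nontransgenic sections. They also give me the normal nuclear SOX9 pattern, which the transgenic sections should match. I will fix both thresholds before counting and include dim cells that are clearly above background.

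Then I will score each cell as positive for GFP, SOX9, both or neither. Dividing the double-positive count by all GFP-positive cells gives composition, which tells the group how pure the green population is. Dividing it by all SOX9-positive cells gives coverage, and one minus coverage is the fraction missed. I need both, because a line can label only the right cells while reaching few of them.

Finally, I will calculate the fractions for each mouse, report their spread and note where any mismatched cells lie. If both fractions are high, I will tell the group that the line tracks SOX9 in adult pancreas and that they can start collecting.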